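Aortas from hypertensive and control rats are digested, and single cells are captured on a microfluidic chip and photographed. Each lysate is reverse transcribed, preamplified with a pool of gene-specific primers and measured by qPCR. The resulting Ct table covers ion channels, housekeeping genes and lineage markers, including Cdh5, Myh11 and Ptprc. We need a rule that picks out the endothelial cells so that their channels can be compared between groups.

The usual rule keeps Cdh5-positive, Myh11-negative cells, but it treats a trace as full expression and can reject every endothelial cell. The remedy follows from how Ct arises.

Product roughly doubles each cycle, so N starting molecules give Ct = K − log2(N), where K depends on the assay. A cell holding a fraction f of the smooth muscle amount therefore gives:

Ct = muscle Ct + log2(1/f).

Suppose muscle reads 10. A thousandth as much reads about 20, well inside a typical detection limit (LoD) of 24. Both cells are positive, and only the ten-cycle distance distinguishes them. The procedure must preserve that distance.

1. Distance needs a reference, so profile smooth muscle from the same aortas.
2. Genomic DNA adds to N, so use intron-spanning assays. Keep visually single cells expressing Gapdh and Hprt.
3. Invert the logarithm to obtain expression, 2^(LoD − Ct), assigning zero to undetected reactions.
4. Plot each foreign marker in candidates and references. Widespread weak signal requires a threshold, while a few cells at reference strength suggest contaminants or doublets.
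5. For equal margins, start the Myh11 cutoff at (candidate median Ct + muscle median Ct)/2, provided this falls in a clear gap. Keep Cdh5-positive cells with later or undetected Myh11, and flag overlaps.
6. Doublets sum two cells' transcripts, so test both lineages independently. Expect Adgrf5 and Adgrl4 with little Lgr6 or Mrgprf, after verifying these mouse markers in rat. Strong expression of both pairs suggests a doublet.
7. Exclude on presence for markers without widespread background, such as Ptprc.

Count losses by marker and group, shift the cutoff by one or two cycles, and distrust channels that track Myh11. Disease can move the medians, so inspect hypertensive animals separately.

Evidence for this background is thin and comes from mouse aorta. Its source is unresolved, so it proves neither doublets nor mesenchymal transition. If your rat candidates mostly lack Myh11, keep strict exclusion.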